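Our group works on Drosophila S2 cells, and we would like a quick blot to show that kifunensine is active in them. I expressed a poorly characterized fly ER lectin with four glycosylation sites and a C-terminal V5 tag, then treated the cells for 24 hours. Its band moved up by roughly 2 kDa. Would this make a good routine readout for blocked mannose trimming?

It may, provided the shift vanishes when you remove the glycans. Its size tells you little. Four glycans each keeping three mannoses add about 1.9 kDa, nearly the mass of a 20-residue signal sequence.

Mammalian EDEM1 is the reason for caution. When overexpressed and exposed to prolonged, high-dose kifunensine, it can stay shifted without its N-glycans, perhaps because its already slow signal cleavage is delayed. That cause is unconfirmed and may not apply to flies.

Run denatured control and treated lysates, each with and without PNGase F, on a single gel, keeping the digests adjacent. Verify complete digestion, especially as insect glycans with core α1,3-fucose resist this enzyme. If the digested bands line up, adopt the readout.

If they stay apart, only the original gap minus the remaining gap roughly reflects glycans. Choose a reporter with efficient signal cleavage and validate it the same way. To pursue the remainder, test anchoring by carbonate extraction, exclude aggregation with 1% Triton X-100, and examine the N-terminus by mass spectrometry.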